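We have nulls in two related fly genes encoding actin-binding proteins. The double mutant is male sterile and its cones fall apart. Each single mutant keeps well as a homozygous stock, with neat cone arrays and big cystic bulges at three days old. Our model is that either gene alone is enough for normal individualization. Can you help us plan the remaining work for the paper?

Spend your effort on the single mutants, because your model depends on their being normal. Either could be losing up to about half its cysts unnoticed. Neat arrays can pass along spermatids without separating them, while unaffected cysts sustain the stock. Few observations underlie that estimate, so test each genotype.

Prepare testis cross-sections for transmission electron microscopy from several three-day-old males per single mutant, plus matched controls. Restrict counts to mature, central cysts with differentiated derivatives and a darkened major mitochondrial derivative. Controls will reveal how often this selection catches cysts that have yet to finish.

Go through the images once for enclosure, requiring 64 individually wrapped spermatids. Go through them again for leftover cytoplasm, which proper wrapping does not rule out. Compare both defective fractions, male by male, with controls against a margin agreed beforehand.

If both mutants pass both comparisons, your model holds within that margin. If either partly fails, its missing gene contributes even when the partner is present. Check mitochondrial differentiation and tubulin polyglycylation in that case, as the effect could be secondary.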